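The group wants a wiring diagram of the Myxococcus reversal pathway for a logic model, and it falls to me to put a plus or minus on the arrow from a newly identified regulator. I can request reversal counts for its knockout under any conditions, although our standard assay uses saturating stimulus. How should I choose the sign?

The standard assay alone could give me the wrong sign. Cells lacking the FrzE receiver brake reverse excessively under weak stimulation yet stop under strong stimulation, and this knockout might do likewise. I will request knockout, wild type and pathway null at zero, quarter, half and full saturating dose, with movement confirmed.

A curve that exceeds wild type and never drops below it earns a minus over that range. A consistently low curve favors a plus, once high basal signaling is excluded. If it starts high and collapses, I will give the modelers the whole curve and omit any required-activator arrow.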